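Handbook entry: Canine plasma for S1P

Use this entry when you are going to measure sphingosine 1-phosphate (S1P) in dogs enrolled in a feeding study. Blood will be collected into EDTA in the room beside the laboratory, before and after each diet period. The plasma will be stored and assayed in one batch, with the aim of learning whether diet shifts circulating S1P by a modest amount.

1. Centrifuge immediately at 1800 g for 10 minutes, and do not go longer or harder in the hope of lowering S1P. In healthy human citrate plasma, long, hard spins read slightly above moderate ones that remove most platelets. That is not established for canine EDTA blood, and findings vary among labs, so validate the setting first.
2. To validate it, divide fresh blood from several dogs between this spin and 2000 g for 20 minutes. Measure both S1P and platelets, because leftover platelets raise the reading and a moderate spin can leave many in EDTA plasma.
3. If counts are high, spin the separated plasma at 15,000 g for 10 minutes before freezing, which clears nearly all platelets. Repeat the comparison to learn the effect on S1P.
4. If counts are low, retain the moderate spin whichever reads lower, since it has done its job.
5. Transfer plasma off the cells at once and store it at −80 °C. Use the validated procedure at every visit, so that a preparation difference cannot pass for a diet effect.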